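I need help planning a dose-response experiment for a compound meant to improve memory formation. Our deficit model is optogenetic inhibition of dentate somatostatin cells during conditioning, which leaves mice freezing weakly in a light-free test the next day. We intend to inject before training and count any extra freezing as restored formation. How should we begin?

Begin by finding out whether your model has a formation deficit at all. These mice may hold a fear memory that appears once the same cells are inhibited again. If so, a compound that merely made it accessible to natural cues would be credited with creating it.

Before choosing doses, condition drug-free opsin and fluorophore groups under light, plus an opsin group without light. Around 24 hours later, give everyone a seven-minute, shock-free session with the original illumination running from the start of minute three to the end of minute five. Run it in both the training context and a new one, reversing the order for half the animals, and then do your usual test.

Inhibiting somatostatin cells can trigger freezing in a new context, yet other manipulations may succeed only in the trained one. Not every lab sees the same pattern, so check yours.

Compare the groups on percent freezing under light minus the opening baseline. A reversible increase specific to paired opsin mice, in either context, means you should redesign the drug experiment around poor retrieval.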